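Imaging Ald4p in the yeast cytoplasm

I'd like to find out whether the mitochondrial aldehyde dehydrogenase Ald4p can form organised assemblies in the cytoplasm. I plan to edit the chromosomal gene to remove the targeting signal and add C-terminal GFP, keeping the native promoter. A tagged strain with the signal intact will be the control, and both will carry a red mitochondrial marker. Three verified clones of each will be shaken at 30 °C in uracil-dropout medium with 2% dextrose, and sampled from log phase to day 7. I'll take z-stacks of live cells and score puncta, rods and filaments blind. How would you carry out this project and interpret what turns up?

Mitochondria normally cleave off the targeting signal, so deleting it while keeping a start codon gives essentially the mature enzyme. The native promoter avoids forced overexpression, and the cytoplasm dilutes the protein relative to the mitochondrial matrix. Permanent inclusion bodies are therefore an unlikely main outcome, and misfolded protein generally forms rounded foci, which your scoring already separates from rods and filaments.

Go ahead as planned, using monomeric GFP. Confirm that the edited strain's signal lies outside the red mitochondria, then score roughly 200 cells per clone at each time, treating clones as replicates. Record cell brightness too, since Ald4p expression rises as glucose runs out. Returning older cultures to fresh medium will show whether structures disperse with nutrient supply.

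Diffuse fluorescence throughout would mean no visible assembly under these conditions, while puncta alone would be weak evidence of order. Rods or filaments that appear in all three clones, clear of the mitochondrial marker, would show that tagged Ald4p can form organised assemblies in the cytoplasm.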